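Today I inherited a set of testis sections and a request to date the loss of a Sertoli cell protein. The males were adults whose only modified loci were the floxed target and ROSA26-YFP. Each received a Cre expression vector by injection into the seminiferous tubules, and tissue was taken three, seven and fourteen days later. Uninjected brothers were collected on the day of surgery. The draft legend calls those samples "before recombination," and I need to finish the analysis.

Cre arrived through a needle, and that settles my baseline. I would distrust a "before" label based on an inherited driver's published date, since AMH-Cre can recombine by E12.5 despite being cited at E14–15. Reports on that line are mixed, so I would check younger embryos myself. These males had no Cre until surgery, so the legend stands and fetal samples would add nothing. I will confirm that uninjected testes lack YFP, count YFP-positive Sertoli cells lacking protein at each collection, and report the interval in which it disappears.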